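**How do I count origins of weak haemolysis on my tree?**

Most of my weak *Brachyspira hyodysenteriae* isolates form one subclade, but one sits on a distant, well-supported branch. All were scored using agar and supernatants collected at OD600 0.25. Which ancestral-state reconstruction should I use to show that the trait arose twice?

Most people would map the existing labels straight onto the tree, but your second origin rests on one isolate that might become fully haemolytic in denser culture. Assay it at OD600 0.25 and 0.55 beside a subclade member and matched strong and weak controls. Go later if lysis is still rising, since 0.55 is not a validated cutoff. If it reaches the strong control, code it as strong and density dependent, which removes that origin. If it stays clearly lower at both, an independent origin remains plausible. Never recode it from its position alone.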